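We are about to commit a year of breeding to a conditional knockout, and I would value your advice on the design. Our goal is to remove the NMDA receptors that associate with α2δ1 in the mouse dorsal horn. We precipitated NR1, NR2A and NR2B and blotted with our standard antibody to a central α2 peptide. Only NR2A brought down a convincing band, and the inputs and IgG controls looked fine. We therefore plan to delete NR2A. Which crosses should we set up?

Hold the crosses until you have retested the choice of subunit. Assembled NR2A receptors contain NR1, so your blank NR1 lane is already suspicious. An internal antibody can detect α2δ1 in lysate and with NR2A while overlooking the pool in other precipitates. You might breed mice that retain many of the complexes you meant to remove.

Repeat the pull-downs and share each reduced eluate among three blots, probing the α2 N terminus, δ1 and your central epitope. Put input and IgG lanes on each, and use gradient gels with 0.2 µm PVDF to retain the small δ1 chain. Treat a subunit as associated when the first two probes consistently exceed IgG, regardless of the third.

If NR2B qualifies too, deleting NR2A alone will not meet your goal, so consider conditional deletion of NR1 or of both NR2 subunits. If NR1 and NR2A qualify, while well-captured NR2B stays negative with every probe, your choice is reasonable.

This detection problem is not widely documented, and different glycosylation is only a possible cause. These blots will test it in your tissue.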